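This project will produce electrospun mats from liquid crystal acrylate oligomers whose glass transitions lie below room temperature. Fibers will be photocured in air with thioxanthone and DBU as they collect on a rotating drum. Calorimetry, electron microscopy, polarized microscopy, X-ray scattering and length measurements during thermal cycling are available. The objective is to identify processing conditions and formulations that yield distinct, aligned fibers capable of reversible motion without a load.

Rationale. We will optimize for rapid gelation and treat warm collection as the default. Keeping the drum cool to limit flow neglects the fact that only crosslinking fixes these fibers. Heating apparently accelerates curing more than it accelerates fusion and relaxation.

Primary comparison. Because cure rate is difficult to measure during spinning, each solution will be spun onto both an unheated drum and one held near 50 °C by infrared lamp. We will measure each uncured clearing point beforehand and remain below it. Both runs will use a 26 °C chamber, a surface speed of 8 m/s and 365 nm light at 0.4 W/cm².

Formulation. Solutions will start near 0.3 g/mL in chloroform, with 8–16% thioxanthone and 12–20% DBU by oligomer mass. To keep reactive ends plentiful, we will branch short diacrylates with a tetrathiol, holding R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5. Shorter precursors will receive more branching and higher concentrations.

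Secondary variable. Precursor length will set the theoretical crosslink density, (4 − 3R)/(2Mn + RM), with Mn and M the precursor and tetrathiol molar masses. We will bracket roughly 0.9–1.4 mmol/g, since sparse networks lose alignment and dense ones barely actuate.

Outcomes. All mats will be washed in dichloromethane before imaging. Fiber definition in electron micrographs and birefringence under polarized light will be scored separately. Promising mats will undergo load-free thermal cycling and X-ray scattering, with a Hermans factor of about 0.5–0.7 taken as good alignment.

Decision rule. We will retain heating if it improves either score without harming the other. Merged or weakly birefringent fibers will prompt a review of curing before any attempt at cooling.

Limitations. Prior support is qualitative and confined to one chemistry. This design will not locate an optimum temperature, evaluate chilling or separate faster curing from faster drying.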